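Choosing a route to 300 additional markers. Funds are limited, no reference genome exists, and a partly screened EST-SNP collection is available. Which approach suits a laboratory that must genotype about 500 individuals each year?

A multiplexed amplicon sequencing panel, such as GT-seq, is the best fit. Typing 300 markers in 500 individuals means 150,000 genotypes a year, usually too many to afford as single assays. Amplicon panels need no reference genome, and all 500 barcoded samples can share one outsourced run.

Start with the EST-SNPs already shown to be polymorphic, then add unscreened candidates, avoiding likely paralogues and intron junctions predicted from a related species. A new site on a contig whose assay simply failed is usually about as good a bet as an untried contig. Leave contigs that gave a monomorphic result until last, since their other SNPs may rest on the same faulty reads or rare haplotype. If the collection is too small, one round of RAD sequencing on 20 to 30 representative individuals can supply more. Design about 400 to 450 short amplicons to allow for losses, and pilot them on 96 samples, including duplicates and known genotypes. Remove primers that dominate the reads or form dimers, then aim for an average of about 100 reads per locus per individual.

Primers are the main initial expense, but they last for years. Including existing markers in the panel keeps old and new data comparable.

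A commercial targeted genotyping service is better if nobody can handle library preparation and analysis, so compare quotes over three years. Genotyping by sequencing suits a one-off study that can tolerate missing data, while KASP makes sense if routine work needs only a few dozen of the markers or samples arrive in small, urgent batches.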